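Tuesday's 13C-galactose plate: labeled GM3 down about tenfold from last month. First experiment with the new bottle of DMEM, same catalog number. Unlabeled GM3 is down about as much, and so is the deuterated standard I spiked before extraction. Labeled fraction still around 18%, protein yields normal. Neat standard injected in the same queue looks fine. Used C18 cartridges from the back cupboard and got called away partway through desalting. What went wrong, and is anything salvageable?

You most likely lost the GM3 at the C18 step, and the labeling result is probably usable. Labeled, unlabeled and deuterated GM3 fell together, which puts the problem after the spike. Normal protein and 18% labeling clear the DMEM, and the neat standard clears the instrument.

There are three causes worth considering, likeliest first:

1. The bed dried while you were away. Silica C18 retains poorly if it dries between conditioning and loading, so GM3 runs through. Keep it covered with liquid, and recondition if it dries before loading.
2. The cartridges were deteriorated or a different type or bed size, causing breakthrough or incomplete elution. Compare the label with your usual ones and use a fresh pack.
3. An interrupted wash left salt that is suppressing ionization. In that case, the GM3 is still there and another desalting should restore the signal.

The quickest check is to spike a known amount of deuterated standard into an aliquot of final extract and into clean solvent. A similar increase in both means extraction loss, while a much smaller increase in the extract means suppression.

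If you kept the flow-through and washes, reload them on a fresh cartridge conditioned with methanol and then your aqueous loading solvent. Pass them through twice, wash with water and elute with methanol. If you still have the used cartridges, elute them again with methanol followed by 1:1 chloroform/methanol. Failing that, concentrate the remaining extract, provided suppression isn't the problem.

You can keep the labeled fractions, and amounts normalized to the deuterated standard should hold too, as long as the peaks involved exceed your quantitation limit, roughly ten times noise. Repeat the plate only if species you need fall below that. Before the next run, test cartridge recovery with standard alone, and save every flow-through until you've seen the data.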